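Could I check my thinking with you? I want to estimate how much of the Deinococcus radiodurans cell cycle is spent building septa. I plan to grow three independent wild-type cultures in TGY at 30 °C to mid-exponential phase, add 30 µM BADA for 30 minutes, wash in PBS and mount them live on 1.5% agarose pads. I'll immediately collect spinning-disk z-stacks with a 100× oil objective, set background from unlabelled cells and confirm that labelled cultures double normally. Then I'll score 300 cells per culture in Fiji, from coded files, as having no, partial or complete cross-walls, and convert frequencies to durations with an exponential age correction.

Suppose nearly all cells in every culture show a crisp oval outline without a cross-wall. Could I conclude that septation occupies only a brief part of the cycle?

It helps to work out what your pulse should reveal. With a doubling time of roughly two to three hours, 30 minutes covers about a fifth of the cycle. Even if septum construction were almost instantaneous, something like 10 to 20 percent of cells should pass through it during labelling. Those walls should remain visible until the daughters separate, which is slow in Deinococcus. It normally grows as pairs and tetrads, so shared walls should be common however quickly they are built.

Nearly universal empty ovals would therefore suggest that existing walls are going unseen, and that each oval may be a pair. This organism has an unusually elaborate envelope, and a fairly bulky, hydrophobic BODIPY probe could lodge in the outer layers or reach internal septa too slowly. Septal enzymes might also incorporate it poorly or remove it quickly. I cannot tell which applies, but each could leave a crisp perimeter. Unlabelled cells only establish background, and normal doubling only argues against toxicity, so neither shows that septa are detectable.

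The other explanations are weaker. Washing and mounting take perhaps ten minutes, too little for nearly every labelled cross-wall to become outer wall. Cells roughly two micrometres across are well resolved at about a quarter of a micrometre, so your stacks might miss the earliest ingrowths but should show complete septa. Dye at 30 µM is unlikely to be exhausted at this density. The age correction changes estimates by less than twofold and cannot recover invisible structures.

I would not conclude that septation is brief, because I am fairly sure the result would carry a serious risk of reflecting failed septal labelling. Make one change: counterstain the same cells with Nile Red and score cross-walls from that membrane channel. Partitions lacking BADA would confirm the labelling gap, and the membrane-based frequencies could then supply your durations.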